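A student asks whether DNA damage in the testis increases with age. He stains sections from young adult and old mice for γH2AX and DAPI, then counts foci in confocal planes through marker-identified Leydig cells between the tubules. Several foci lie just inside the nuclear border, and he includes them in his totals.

**What would hastily rejecting the border foci get wrong?** It would undercount damage by treating nuclear foci as acrosomal staining.

**When is that staining a concern?** Anti-γH2AX may cross-react with spermatid acrosomes, although this is unconfirmed and laboratories' findings differ. When scoring spermatids, check with an acrosome marker and mask only where signals overlap. No-primary and sex-body controls cannot detect it.

**How should he proceed?** Leydig cells have no acrosomes, so he should keep counting throughout each DAPI outline, apply one calibrated threshold and compare results per mouse.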